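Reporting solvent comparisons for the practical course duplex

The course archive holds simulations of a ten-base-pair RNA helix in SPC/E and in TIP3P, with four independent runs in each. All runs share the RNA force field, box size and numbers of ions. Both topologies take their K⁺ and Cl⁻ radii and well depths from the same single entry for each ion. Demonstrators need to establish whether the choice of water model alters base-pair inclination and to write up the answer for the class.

When each water brings its own ion parameters, altered cation binding can masquerade as a hydration effect, and the ion sets must be exchanged to tell them apart. Here the ion parameters are identical, so a direct comparison is right.

1. Discard equilibration and exclude two base pairs at each end, because frayed termini add noise unrelated to the helix interior.
2. Compute one mean inclination per run. Successive frames are correlated, so the runs are your independent observations.
3. Subtract the TIP3P average from the SPC/E average. Take the standard error as √(s₁²/4 + s₂²/4), where each s is the standard deviation among runs, and form a t-based confidence interval.
4. Attribute a clear difference to the water model, since nothing else was changed. This includes any influence the water has on how those same ions bind. No extra simulations are needed.
5. If the interval includes zero, report that no difference was resolved. In either case, name the force field and ions, because the answer applies to that setup and does not establish which water is more realistic.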